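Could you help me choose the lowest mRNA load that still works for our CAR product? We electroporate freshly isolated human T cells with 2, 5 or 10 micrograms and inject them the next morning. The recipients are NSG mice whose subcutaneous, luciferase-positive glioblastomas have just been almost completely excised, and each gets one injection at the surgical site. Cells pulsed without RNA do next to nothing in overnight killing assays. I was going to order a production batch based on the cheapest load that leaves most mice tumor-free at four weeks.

The usual approach is to plot cure rate against load and pick the start of the plateau, but here the plateau may begin at zero RNA. Unexpanded human T cells placed beside a tiny remnant can clear roughly 80–100% of tumors within weeks, however inert they look overnight. Alloreactivity and high local cell ratios are possible causes. You could therefore select a load that does nothing. Adding mice is impractical, since separating 95% from 85% takes about 140 per arm.

Base the order on early tumor burden instead. Expect CAR activity during days 2–8, with background regression starting around the end of that period.

1. Settle the cell process first. Consider about five days of expansion, which tends to reduce graft-versus-host disease and background remission. Still expect about half of the controls to clear.
2. Pilot each donor for signal variability, duration of CAR expression at each load, and onset of mock regression. These planning figures rest on few animals and donors in one model. The window comes from two doses of expanded cells, so confirm it for your schedule and then fix it.
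3. Aim for about 90% removal, apply a postoperative imaging cutoff, and randomize. Uneven remnants could swamp differences between loads.
4. Run all three loads alongside same-donor mock cells, irrelevant-CAR cells and saline, keeping cell numbers equal in the T cell arms.
5. Image at baseline and on days 2, 4, 6 and 8. Use change in log bioluminescence relative to mock as the primary outcome.
6. Allow 16(σ/Δ)² + 1 mice per arm, where σ is the standard deviation of that change and Δ is the smallest difference that matters. If they are equal, you need 17.
7. Choose the lowest load that separates early from both T cell controls and whose confidence interval excludes an important loss against 10 micrograms. Beating saline is insufficient.

Record four-week remission as a secondary outcome.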